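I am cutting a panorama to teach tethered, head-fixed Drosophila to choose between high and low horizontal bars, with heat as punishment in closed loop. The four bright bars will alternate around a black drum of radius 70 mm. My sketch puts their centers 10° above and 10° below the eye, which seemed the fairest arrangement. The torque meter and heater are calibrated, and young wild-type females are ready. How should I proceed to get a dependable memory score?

Shift the whole design upward by 10° before you cut. Your bars average 0°, and on black that placement can produce little memory even when flies tell the patterns apart and avoid the heat. For this task, aim for an average elevation of +10°.

1. Keep the separation, but center the low bars at 0° and the high bars at +20°. Using radius × tan(elevation), mark them at eye height and 25.5 mm above it, with neighbors 90° apart.
2. Set every head level using an eyepiece scale, with the clamp positioned as in the simulator. Just 10° of upward pitch would cancel the shift in front of the fly.
3. Punish high bars in half the flies and low bars in the rest. Measure memory after switching off the heat, as (safe time − punished time)/total time.
4. Because the best angle is not established across strains and rigs, pilot average elevations from −20° to +30° in 10° steps with separate groups. Compare them by Kruskal-Wallis test, then confirm your selection in untested flies.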